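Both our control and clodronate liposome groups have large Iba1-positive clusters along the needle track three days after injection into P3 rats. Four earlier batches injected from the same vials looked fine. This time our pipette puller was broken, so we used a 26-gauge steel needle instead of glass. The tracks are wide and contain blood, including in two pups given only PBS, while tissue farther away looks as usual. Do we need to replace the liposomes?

No, keep the liposomes. This is almost certainly needle injury: the same vials worked four times, PBS alone produced bloody tracks, and the reaction is local. A 26-gauge needle is about 0.46 mm across, many times wider than a pulled tip, and bleeding recruits both microglia and Iba1-positive macrophages.

For the next batch:

1. Go back to glass by borrowing a puller or buying pre-pulled pipettes with tips around 30 to 50 µm. Failing that, use a beveled 32- or 33-gauge needle.
2. Puncture the skin and skull superficially first, so that the tip enters without compressing the brain, and keep the head steady.
3. Inject at your previous volume and rate, wait a minute or two, and withdraw slowly to limit backflow.
4. Check two or three pups per group at three days. Narrow, quiet tracks with the same vials will confirm the cause. I'd only suspect contamination if clusters persist with liposomes but not with PBS.

Keep this batch out of your pooled analysis, since the injury confounds microglial measurements. Also count cells away from the track in the clodronate pups, because a wide hole can let the dose leak out and leave depletion incomplete.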